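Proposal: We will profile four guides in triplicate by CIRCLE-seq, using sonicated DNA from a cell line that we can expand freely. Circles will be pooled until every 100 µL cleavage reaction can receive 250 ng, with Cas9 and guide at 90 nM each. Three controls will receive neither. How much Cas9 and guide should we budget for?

Review: Budgets for steps that follow a wasteful preparation often hide an assumed yield, and fail when that yield changes. CIRCLE-seq recovery can fall far below the nominal 1% after sonication, possibly because damaged ends ligate poorly. With a scarce biopsy, that would be a reason to try enzymatic fragmentation.

To upset this budget, however, recovery would have to change the number of reactions or their contents. Both are fixed, and any shortage of circles will be met from more cells before Cas9 is added.

Keep the preparation as proposed. Each reaction takes 9 pmol of each component, so order 108 pmol of Cas9 and 27 pmol of each guide, plus your usual pipetting allowance.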